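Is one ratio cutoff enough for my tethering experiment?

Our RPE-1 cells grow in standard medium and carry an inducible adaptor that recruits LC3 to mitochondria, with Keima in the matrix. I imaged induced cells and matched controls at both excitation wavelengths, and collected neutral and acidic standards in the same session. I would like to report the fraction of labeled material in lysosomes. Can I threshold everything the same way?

You can. Acidity becomes a doubtful guide when lysosomes are forced to swallow lipid droplets, which can raise their pH and cause cargo export. That situation calls for checking detection against a pH-independent marker. Your adaptor delivers mitochondria, so that lipid burden is absent and the standard mitophagy analysis fits.

Subtract background, build a mask from the summed channels, and compute I560/I440. Pick a cutoff between your standards and hold it fixed. Report the area above it divided by total Keima area, and compare groups across independent experiments.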